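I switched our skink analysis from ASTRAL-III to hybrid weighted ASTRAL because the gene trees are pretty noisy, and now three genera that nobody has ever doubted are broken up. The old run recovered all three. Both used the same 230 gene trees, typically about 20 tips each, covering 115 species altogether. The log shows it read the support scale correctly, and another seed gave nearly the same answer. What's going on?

My best bet is that your gene trees are too sparse. Each lacks about 83% of the species, and with scattered absences around 80%, hybrid weighted ASTRAL can do worse than ASTRAL-III, even on noisy trees. The cause is uncertain. With 20 of 115 species per tree, a given quartet appears in only about 0.07% of trees under random sampling, so most never appear in your 230. Hybrid weighting then discounts quartets with low support or long terminal branches, which may remove the little evidence holding a genus together. The two programs also search differently, and sparse data can trap both seeds in similarly poor solutions.

Check the pattern of absences. If they're scattered, run Asteroid, which is built for sparse data, and unweighted ASTER (the newer ASTRAL) alongside ASTRAL-III. ASTRAL-III's search can also struggle on very sparse data, so if they disagree, add Asteroid's splits to it with -e. If loci are instead confined to clades, try support-weighted ASTRID with imputation on, checking it against Asteroid at this sparsity.

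To test the search, score the ASTRAL-III topology in weighted ASTRAL and compare it with the new tree under identical weighting. If the old tree scores higher, the search failed. Increase the search and subsampling rounds (-R is a convenient start) and supply the old tree as a guide.

If the new tree scores higher, count how many genes contain each displaced species alongside a congener. If there are only a handful, recover more loci or prune that species and rerun. If there are plenty, inspect those alignments and trees for fragments, paralogs or mislabeled samples. Support-only weighting will show whether branch lengths are responsible.

Check whether an upstream filter made the trees so small, because restoring occupancy would help most. Meanwhile, keep ASTRAL-III as your working result, cross-check it with concatenation, and don't treat this as evidence against the genera.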